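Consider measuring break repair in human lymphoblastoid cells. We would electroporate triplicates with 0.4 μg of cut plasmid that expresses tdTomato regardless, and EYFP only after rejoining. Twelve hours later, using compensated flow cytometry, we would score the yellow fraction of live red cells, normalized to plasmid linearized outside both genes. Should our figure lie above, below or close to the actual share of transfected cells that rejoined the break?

Our figure should lie close to the actual share of transfected cells that have rejoined the break. Red fluorescence identifies cells that received and expressed the plasmid, so differences in electroporation efficiency largely drop out. Yellow identifies those that restored at least one copy. The plasmid linearized outside both genes tells us how often we detect yellow when the EYFP gene needs no repair, and compensation keeps one colour from being mistaken for the other.

Because we score only live cells, we might wonder whether making a second fluorescent protein kills the repairers preferentially. For that to matter, EYFP would have to remove a sizeable share of them within twelve hours, part of which is spent on rejoining and expression. It is generally well tolerated over far longer periods, and these cells are already making tdTomato. Most early death comes from the electrical pulse and the introduced DNA, which repairers and non-repairers have both received.

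Even a modest penalty would do little. If, for illustration, 40% of cells repaired the break and we lost an extra 5% of those, we would measure 38 out of 98, or about 39%. We have no reason to expect even that much selective loss.

We can therefore take the normalized yellow fraction as a good estimate of the proportion of transfected cells that rejoined the plasmid in time to express EYFP by twelve hours.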